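An average understates any effect that belongs to only some of its ingredients. In cells lining blood vessels, the regulator DLC1 can block activation of the signalling protein Rho at the bottom membrane. Assays of whole cells include active Rho from everywhere else, and make the regulator look idle.

Similarly, the Canadian FRAX calculator records previous fractures as yes or no. People with several old fractures share a category with people who had one, so their risk is underestimated. In both cases, a distinctive minority disappears into the total.

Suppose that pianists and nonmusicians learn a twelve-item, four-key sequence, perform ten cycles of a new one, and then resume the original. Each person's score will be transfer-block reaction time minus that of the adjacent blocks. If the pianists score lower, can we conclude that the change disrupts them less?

The opening transfer cycles correspond to the bottom membrane, or to the patients with several fractures. Gaze evidence suggests that predictions begin adjusting within two or three cycles, so the later cycles probably dilute the cost. Readjustment on return probably lifts the baseline too. Pianists could therefore be equally disrupted, yet score lower by adapting sooner.

Fracture risk can be corrected with a multiplier, but none is known here, so the parts must be measured. Plot each group's median correct reaction time by cycle. Choose an early window beforehand, with two cycles as a reasonable default, and subtract the final training cycles to obtain initial cost. For adaptation, subtract late from early transfer, then remove the corresponding drift in the last training block. Score recovery separately, and claim that pianists are less disrupted only if their initial cost is smaller.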